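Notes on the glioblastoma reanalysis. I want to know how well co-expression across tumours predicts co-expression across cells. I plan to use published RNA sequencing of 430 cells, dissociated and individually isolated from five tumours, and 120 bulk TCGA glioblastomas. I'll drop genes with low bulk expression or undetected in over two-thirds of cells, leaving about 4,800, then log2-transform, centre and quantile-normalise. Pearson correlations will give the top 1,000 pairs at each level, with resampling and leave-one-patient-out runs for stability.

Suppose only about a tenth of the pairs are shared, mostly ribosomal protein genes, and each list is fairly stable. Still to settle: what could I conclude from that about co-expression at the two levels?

Let's imagine our conclusion proved wrong despite stable lists. The culprit would be something shared by all five tumours, which neither resampling nor dropping a patient could expose.

Dissociation fits that description, because it can induce FOS, JUN and heat-shock genes together. About 45 tightly correlated genes could fill 1,000 pairs, so we should look at which genes make up our list. But to create the whole disagreement, stress pairs would have to displace hundreds of otherwise shared pairs. A limited stress module is more likely, especially as ribosomal pairs still reach the top, and we can recognise it by name and rerank without it.

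Uneven transcript capture could also persist through every run, favouring abundant genes in single cells. Our detection filter limits this, though it probably explains some of the ribosomal prominence. Meanwhile, we have strong reasons to expect real disagreement: bulk correlations reflect tumour genotype and cell mixture, whereas single-cell correlations also reflect fluctuating cell states that bulk averaging removes.

So we can conclude that, in these data, the strongest co-expression across tumours is a poor guide to the strongest co-expression across cells, apart from a mostly ribosomal core. With about 11.5 million possible pairs, chance would give roughly 0.1 shared pairs, so our hundred are meaningful, and the stability argues against sampling noise explaining the rest. We cannot say that every unshared pair reflects different regulation, or that it is uncorrelated at the other level, since it may just miss the cutoff.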